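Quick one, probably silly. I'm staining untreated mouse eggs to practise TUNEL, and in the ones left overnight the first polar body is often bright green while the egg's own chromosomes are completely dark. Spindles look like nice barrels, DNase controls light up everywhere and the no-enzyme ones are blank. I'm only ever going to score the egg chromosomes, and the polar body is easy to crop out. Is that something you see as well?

Yes, that's a normal finding, and your staining sounds fine. The first polar body usually degenerates in the hours after ovulation and its DNA fragments, so it is often strongly TUNEL positive after a night in culture. The egg's own chromosomes can stay intact much longer. With barrel-shaped spindles, positive DNase controls and blank no-enzyme controls, you have nothing to fix.

Cropping it out is reasonable, and a few habits will help when you start scoring:

- Draw your region on the DNA channel, and exclude the polar body before making a projection, since it can overlap the egg chromosomes from another plane.
- Set exposure using positive egg chromosomes, so the bright polar body doesn't drive your settings.
- Keep egg age consistent between groups, because fresh and overnight eggs can respond differently to treatment.

Carry on as you are.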